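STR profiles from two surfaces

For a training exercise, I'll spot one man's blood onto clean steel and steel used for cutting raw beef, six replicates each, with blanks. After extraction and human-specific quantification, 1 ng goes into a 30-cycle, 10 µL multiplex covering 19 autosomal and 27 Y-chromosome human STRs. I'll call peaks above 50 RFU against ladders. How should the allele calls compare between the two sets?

Both sets should give the same full, single-source male profile, with one or two alleles at each autosomal locus and one at each Y locus, apart from multicopy markers such as DYS385.

The beef surface will contribute bovine DNA, and with so many primers present you might wonder about extra peaks. To mimic an allele, however, cattle DNA would need two suitably placed primer matches and a product landing in a ladder bin in the right dye channel. Forensic primers are selected for human specificity, and cattle are distant enough that amplification is generally negligible. Any occasional nonhuman product would tend to be an isolated, often off-ladder peak, and your beef-surface blanks would expose it. Human-specific quantification also means that each reaction receives 1 ng of the man's DNA, roughly 150 cells' worth, regardless of the bovine contribution.

Expect matching allele calls across all twelve samples, with ordinary stutter and some variation in peak height, and no human profile in the blanks. The beef should not change his genotype.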